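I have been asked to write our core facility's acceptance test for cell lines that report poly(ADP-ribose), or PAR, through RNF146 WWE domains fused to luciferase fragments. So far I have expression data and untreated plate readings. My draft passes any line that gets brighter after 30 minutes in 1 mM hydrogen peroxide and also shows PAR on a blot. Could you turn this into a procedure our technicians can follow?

Light appears when WWE domains gather on PAR and bring the luciferase fragments together. Each reading therefore depends both on the polymer and on the enzyme's ability to produce light. Peroxide raises the reading from approximately 12.5 to 50 µM, then suppresses it at higher concentrations, possibly through oxidation, although the cause is unsettled. Your 1 mM test would risk rejecting functional lines. Build the procedure around a low-dose series instead.

1. Request a companion line bearing the nonbinding WWE substitution R163A on its N-terminal luciferase fragment. Prefer vectors that link both fragments through T2A, which keeps expression comparable.
2. One day before testing, dispense 5,000–20,000 cells into each well of 96-well plates. Assign about eight replicates to every condition.
3. Expose both lines for 30 minutes to vehicle and to seven twofold peroxide dilutions, with 200 µM at the top and about 3 µM at the bottom.
4. Remove the medium, add fresh medium with D-luciferin at 150 µg/mL, and record luminescence four minutes afterward. One endpoint is sufficient.
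5. Plot the ratio of treated mean to vehicle mean against dose for each line.
6. Accept a rising sensor curve over a level mutant curve as evidence of PAR. Label doses that depress both curves as interference. Never fail a line solely because its highest doses read low.
7. At a dose on the rising section, require a decrease with a PARP inhibitor and an increase with an inhibitor of PARG, which breaks PAR down. Record that dose as the routine control.

Drop the requirement for a positive blot, because antibodies can miss amounts that this reporter detects. The 50 µM turning point has support from only one cell line with a D-luciferin reporter, so repeat the series whenever cells, density, medium, exposure time or luciferase change. For lines unresponsive to peroxide, allow a retest with a few hundred micromolar methyl methanesulfonate.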